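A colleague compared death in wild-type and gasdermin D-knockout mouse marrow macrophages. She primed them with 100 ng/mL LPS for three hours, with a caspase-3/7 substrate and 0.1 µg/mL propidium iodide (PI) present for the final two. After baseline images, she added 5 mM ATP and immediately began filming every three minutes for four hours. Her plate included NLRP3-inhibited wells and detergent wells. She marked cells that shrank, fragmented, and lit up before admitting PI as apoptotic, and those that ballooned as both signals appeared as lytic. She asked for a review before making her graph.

The trigger was ATP, and that is why these shapes can be read in the ordinary way. Trouble arises when gasdermin D-deficient macrophages receive nigericin. They can then appear swollen and necrotic although apoptotic caspases are active, probably because the ionophore creates an osmotic imbalance. No nigericin went onto this plate, and 5 mM ATP is already the preferable stimulus for a morphological comparison. There is no reason to repeat the experiment or reinterpret the ballooned cells.

Her preparation was also sound. Both genotypes were primed, the probes had time to load, and the baseline identifies cells that were dead beforehand. Starting at once captures shrinkage that can begin within minutes, while four hours allows time for secondary necrosis. She rightly used the order of the signals, since pyroptotic macrophages turn substrate-positive as well.

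She can finish with the routine analysis:

1. Tabulate PI onset time minus substrate onset time for each cell. Use the wild-type distribution to state what she treated as simultaneous, since no validated cutoff exists.
2. Retain the apoptotic calls for shrinking, fragmenting cells with a distinct positive lag, including those that eventually leaked. Retain the lytic calls for swelling cells with coincident signals. Show any discordant cells as ambiguous.
3. Use the inhibited wells to show which changes depend on NLRP3, and leave reversible blebbing out of the death counts.
4. Divide positive counts over time by the count in a detergent well of matching genotype and density. The expected pattern is a substrate lead of around an hour in knockouts and overlapping rises in wild types.

Laboratories do not all report the same behavior with these triggers, so those curves are her check that it holds in her own cells. Her scoring is appropriate, and she should go ahead with the graph.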